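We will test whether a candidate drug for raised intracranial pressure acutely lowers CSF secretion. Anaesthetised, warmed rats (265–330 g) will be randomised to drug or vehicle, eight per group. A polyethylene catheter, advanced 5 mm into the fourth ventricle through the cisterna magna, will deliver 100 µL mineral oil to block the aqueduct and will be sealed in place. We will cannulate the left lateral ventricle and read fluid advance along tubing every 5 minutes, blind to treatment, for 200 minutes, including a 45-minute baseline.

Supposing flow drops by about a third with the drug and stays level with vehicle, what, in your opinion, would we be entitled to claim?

With the aqueduct blocked, sustained flow along the tubing reflects net fluid production in the lateral and third ventricles. The main concern is that the oil could seal incompletely or shift, letting CSF escape. A constant fractional leak would lower the absolute rates but leave the percentage change intact. To mimic this result, leaks would have to divert a third of the flow, begin after dosing and occur selectively in the randomised drug group. That is unlikely, because 100 µL amply fills the fourth ventricle, the catheter is sealed, the open tubing offers an easy exit and vehicle flow stays level.

A drug could also shrink brain blood volume, temporarily making room for fluid. However, a one-third deficit sustained for two hours amounts to tens of microlitres on a rough estimate, too much for this to be a likely explanation.

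The result would support the claim that, at this dose, the drug acutely reduces CSF secretion by about a third relative to vehicle in anaesthetised rats, as measured from the lateral and third ventricles. It would not establish whether the drug acts directly on the choroid plexus or through systemic changes such as perfusion, nor that it lowers intracranial pressure or keeps working with repeated dosing.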